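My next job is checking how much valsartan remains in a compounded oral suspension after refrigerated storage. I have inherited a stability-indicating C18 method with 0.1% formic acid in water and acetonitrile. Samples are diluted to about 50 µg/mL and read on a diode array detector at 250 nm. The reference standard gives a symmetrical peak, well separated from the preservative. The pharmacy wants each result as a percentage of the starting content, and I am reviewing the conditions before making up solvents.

Seeing a sartan alongside formic acid makes me pause. In trace LC–MS/MS with a Jet Stream source, that pairing can give about a tenth of the [M+H]+ response obtainable with 1 mM ammonium fluoride. But that difference arises in electrospray ionization, and my detector measures absorbance at 250 nm. There is no ion yield to improve. Changing the additive would also change the pH and could disturb a separation that already works.

I'll make up the formic acid mobile phase as written. After equilibrating the column, I'll run a blank and the drug-free vehicle, check repeatability with replicate standards, and calibrate across a range that brackets 50 µg/mL. Each bottle needs thorough shaking before I sample it, since settling could look like a change in content.

I'll read concentrations from the calibration line, correct for dilution, and report 100 × stored concentration / initial concentration. I'll also check that any new peaks remain resolved from valsartan. The inherited method can go ahead unchanged.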